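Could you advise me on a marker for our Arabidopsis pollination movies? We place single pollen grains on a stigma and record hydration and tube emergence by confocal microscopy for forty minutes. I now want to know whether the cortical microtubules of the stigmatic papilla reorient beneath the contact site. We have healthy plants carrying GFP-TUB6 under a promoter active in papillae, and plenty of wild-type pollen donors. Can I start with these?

Yes, use your GFP-TUB6 plants. Tagged tubulin becomes a problem inside Arabidopsis pollen grains, where it stays largely diffuse and a LAT52-driven, N-terminally tagged MAP4 microtubule-binding domain is the better marker. Your microtubules are in the papilla, a somatic cell, where tubulin fusions normally work.

Apply unlabelled pollen, collect cortical stacks, and compare filament angles before and after contact, with unpollinated papillae as controls. Labs report mixed results with these markers, so confirm in your first stack that the line shows clear filaments.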